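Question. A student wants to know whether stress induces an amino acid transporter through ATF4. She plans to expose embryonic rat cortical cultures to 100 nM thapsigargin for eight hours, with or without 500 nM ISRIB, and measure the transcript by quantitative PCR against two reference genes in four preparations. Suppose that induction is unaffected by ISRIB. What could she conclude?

Model answer. The design relies on an upstream intervention to remove an intermediate that is never measured. An inhibitor can reach some outputs of a pathway and spare others, depending on the cell type. If the intermediate is spared, everything that depends on it carries on, and so appears independent of it.

Here the intermediate is ATF4. Although this ISRIB treatment suppresses it in HEK293 cells, it can leave induction nearly intact in cortical neurons, even while partly restoring translation. The reason is unknown, and findings vary between laboratories. She therefore risks dismissing a real ATF4 target, and can conclude only that the transcript is insensitive to ISRIB under these conditions.

ISRIB cannot be assumed to remove neuronal ATF4 as a PERK inhibitor does. She should compare vehicle, thapsigargin, thapsigargin with ISRIB, and thapsigargin with 2 µM GSK2606414. At about six hours, she should co-stain ATF4 and MAP2 and score neuronal nuclei separately, because ISRIB does suppress ATF4 in the neighbouring cells. A transcript that falls only with PERK inhibition would be consistent with ATF4 control, though it wouldn't prove it. Continued induction argues against such control only in a condition where she has seen neuronal ATF4 fall.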